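A hurried observer might call the potassium channel subunit β3a inactive. Frog eggs given equal RNA for mouse β3a and human β2 produce currents like those with β2 alone. Yet β3a works well by itself. It loses in competition, for unknown reasons, and shows up when given in excess.

A DNA-binding protein can be misjudged too. Enough random DNA abolishes its binding to a labelled probe even when it is highly selective, possibly because quantity makes up for weak attraction. The common pattern is that a capable participant vanishes from the readout when a rival has the advantage.

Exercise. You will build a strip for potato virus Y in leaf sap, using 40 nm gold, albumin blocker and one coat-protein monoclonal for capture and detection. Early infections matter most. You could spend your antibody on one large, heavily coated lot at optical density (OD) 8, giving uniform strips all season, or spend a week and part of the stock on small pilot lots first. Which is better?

Solution. Two binders are being offered the same limited sites, so favouring one may suppress the other. The conjugate resembles β2 or the random DNA, being both early and abundant, and the test line is the overshadowed participant. Virus with its epitopes covered could pass uncaptured, and early infections would be missed. The match is imperfect, though, because this rival also supplies the colour. Cutting it too far loses signal as well.

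Choose the pilot lots. When one monoclonal does both jobs, more antibody per particle or more conjugate per strip can weaken the line, even with washed gold and a repetitive viral coat. Masking is only the likely cause, and for this virus the effect needs testing, since laboratories find optima as far apart as OD 0.5 and 4–6. Make lots at 0.5, 1, 1.5 and 2 times the minimum stabilizing loading. Run each across OD 0.5–8 at equal volume, with healthy and weakly positive sap in duplicate, and scale up the strongest stable condition that leaves healthy sap negative.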